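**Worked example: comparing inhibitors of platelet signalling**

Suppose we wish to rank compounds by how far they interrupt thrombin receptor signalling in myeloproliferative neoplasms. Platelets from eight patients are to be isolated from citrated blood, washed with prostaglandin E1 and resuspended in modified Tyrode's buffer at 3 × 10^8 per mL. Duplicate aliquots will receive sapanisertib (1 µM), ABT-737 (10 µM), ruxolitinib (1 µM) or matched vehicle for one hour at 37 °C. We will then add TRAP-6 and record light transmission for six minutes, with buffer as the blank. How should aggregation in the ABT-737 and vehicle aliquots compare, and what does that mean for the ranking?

Consider what a platelet goes through in your protocol. It is washed under prostaglandin E1, which keeps it quiet, and that inhibition fades after resuspension. In vehicle, an hour at 37 °C may cost it a little responsiveness, but it should meet TRAP-6 alive and able to activate its integrins. Throughout that hour, its survival depends on Bcl-xL restraining Bak and Bax.

In ABT-737, that restraint is removed within minutes, and 10 µM is a heavy dose in buffer without plasma to bind the drug. Over the next tens of minutes, its mitochondria release cytochrome c, caspases become active, and cytoskeletal and signalling proteins are cleaved. By the hour it is likely to be exposing phosphatidylserine and losing the ability to activate integrin αIIbβ3. When TRAP-6 arrives, it is already dying. Patient platelets may vary in sensitivity, but they would need substantial resistance to escape this exposure.

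Could a platelet in sapanisertib suffer the same fate? That is unlikely. mTOR inhibition kills nucleated cells mainly through slower changes in protein synthesis and survival signalling, and it does not directly displace Bcl-xL. An hour at 1 µM should leave the platelet viable, as should ruxolitinib.

You should expect brisk aggregation with vehicle and markedly reduced, possibly almost absent, aggregation with ABT-737. It will probably appear to be your best inhibitor, but that position would reflect apoptosis and cannot be read as specific interruption of thrombin receptor signalling. Take it out of the ranking and treat it as an apoptosis control. Measure annexin V binding, with calcium added, and caspase-3 cleavage in every arm just before stimulation, and rank only compounds that leave platelets viable. A parallel ABT-737 aliquot pretreated with Q-VD-OPh will show how much of the loss is caspase dependent, although mitochondrial damage may prevent complete rescue.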